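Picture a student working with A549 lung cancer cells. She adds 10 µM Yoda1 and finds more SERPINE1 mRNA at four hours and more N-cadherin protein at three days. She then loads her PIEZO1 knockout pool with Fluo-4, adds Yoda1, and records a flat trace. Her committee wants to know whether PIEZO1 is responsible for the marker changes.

Most of us would show the flat trace and say yes. We might be right, because deleting PIEZO1 often removes Yoda1's effects even four days out. But her trace describes minutes, and days leave room for other drug actions. A transcript response can shrink sharply while a protein response largely survives. Evidence for that is thin and labs disagree, so you must check.

Run knockout and scrambled cells together at several doses, with vehicle at each harvest, at least three times. Verify calcium loss at every passage, and make sure unrelated stimuli still work.

Now, marker by marker, divide the log fold change over vehicle in the knockout by that in the control. This is the fraction retained. Near zero, the response needs PIEZO1, and near one, it is undiminished. Report its uncertainty, distrust it when controls barely respond, and test the genotype-by-treatment interaction, matched by experiment.

Claim only the part that disappears, and confirm it with siRNA. Is the rest off-target? Pools can hide functional cells, so answering that takes validated null clones.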